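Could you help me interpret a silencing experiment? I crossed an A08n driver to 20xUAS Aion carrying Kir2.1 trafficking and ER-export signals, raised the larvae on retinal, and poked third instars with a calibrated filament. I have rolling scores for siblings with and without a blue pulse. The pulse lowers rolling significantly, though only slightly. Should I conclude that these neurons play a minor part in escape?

Small differences like this can arise when heavily expressed, trafficking-enhanced Aion depresses rolling before illumination, leaving little for light to remove. Compare your unlit, retinal-fed larvae with driver-only and effector-only controls. If they respond less, exclude stray light, deliver 595 nm closing light, and retest. Should the deficit persist, move to 5xUAS, the recommended start for this construct, and confirm a normal baseline and effective silencing before judging the neurons. This choice depends on the opsin. With KCR1, you would begin with the validated 20xUAS lines and run the same controls.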